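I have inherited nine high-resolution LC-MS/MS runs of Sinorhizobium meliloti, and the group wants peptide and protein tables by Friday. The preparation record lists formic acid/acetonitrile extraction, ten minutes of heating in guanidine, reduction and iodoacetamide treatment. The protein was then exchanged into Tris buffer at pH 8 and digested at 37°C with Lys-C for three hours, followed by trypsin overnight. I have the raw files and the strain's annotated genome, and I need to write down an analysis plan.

The extraction and the hot guanidine make me think about missed cleavages. When trypsin gets only a few heated minutes in guanidine, long, partly cut peptides can take over, and a limit of five can recover many that a limit of two never scores. Here, however, the heating came before any enzyme was added. The protein then went into a suitable buffer and received Lys-C and a full night of trypsin. This is a thorough digest, so I'll use the ordinary limit of two.

First, I'll look through the chromatograms for spray dropouts or failed injections and convert the files to the format the search engine needs.

Second, I'll build the database from the strain's predicted proteins, add common contaminants including both proteases, and generate reversed decoys.

Third, I'll select fully tryptic cleavage with up to two missed sites. Lys-C cuts after lysine, so this setting also covers nearly all its products. The normal mass, length and charge ranges will do, since nothing in the preparation suggests unusually large peptides.

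Fourth, I'll set carbamidomethylation of cysteine as fixed and oxidation of methionine as variable. I'll use a 10 ppm precursor tolerance and the facility's usual fragment tolerance for this instrument.

Fifth, I'll process all nine runs together and control FDR at 1% separately for peptides and proteins, grouping proteins that the peptide evidence cannot distinguish.

Sixth, I'll read the routine quality report. Mass errors should be centred near zero, the fraction of spectra identified should be normal for the instrument, and the runs should broadly agree. I'll investigate any outlier before including it.

Finally, I'll remove decoy and contaminant entries, export both tables and save the parameter file alongside them. A wider cleavage allowance would add computing time and candidate sequences with little to recover, so the standard search is the one I'll deliver.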